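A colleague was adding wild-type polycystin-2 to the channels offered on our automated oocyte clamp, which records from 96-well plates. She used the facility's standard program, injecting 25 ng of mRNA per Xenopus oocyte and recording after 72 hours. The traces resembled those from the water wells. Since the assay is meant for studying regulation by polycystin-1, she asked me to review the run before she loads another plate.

Most people would now switch to the gain-of-function mutant F604P. However, polycystin-1 bearing an immunoglobulin kappa signal peptide decreases that mutant's inward current while increasing wild-type current, so the assay could report regulation backwards.

She should keep wild type, inject 90 ng and reschedule the robot for day 7. Raising the dose alone will fail, because even 90 ng looks silent on days 3–5. These conditions come from a single laboratory, so her next plate should test them against equally old water-injected wells.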